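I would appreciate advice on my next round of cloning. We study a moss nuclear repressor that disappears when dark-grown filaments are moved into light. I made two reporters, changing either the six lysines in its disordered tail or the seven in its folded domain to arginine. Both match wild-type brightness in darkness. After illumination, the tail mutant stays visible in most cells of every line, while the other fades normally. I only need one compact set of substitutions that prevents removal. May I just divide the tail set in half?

Results like yours arise when a group of substitutions removes a lysine, or several interchangeable lysines, that efficient degradation depends on. The reporter then survives the signal that normally clears it. Dividing that group is the right next move.

Block designs mislead when additional substitutions cancel a stabilizing one, so that a relevant region looks irrelevant. Your tail mutant persists consistently, which means that its effect has plainly survived the accompanying changes. You are following that positive result, and your goal does not require excluding the folded domain. Go ahead as planned.

1. Make two constructs from wild type, each replacing three of the six tail lysines. Keep wild type and the full tail mutant as controls.
2. Verify the sequences and recover several independent lines for each construct.
3. Record starting brightness in darkness, as you did before, and keep some filaments dark for comparison.
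4. Illuminate filaments of the same age. At a time when wild type has cleared, score the fraction of cells retaining signal in each line. Trust effects that recur across lines.
5. If one half persists, test its three sites singly. Compare the best site alone with the other five combined. Persistence with only the single substitution localizes the effect.
6. If neither half persists, the lysines may substitute for one another. Restore them one or two at a time in the six-site mutant, and keep the smallest set of substitutions that still protects the reporter.
7. Check that the final variant remains nuclear. If the repressor binds chromatin, compare photobleaching recovery with wild type to exclude tighter binding.

Describe the resulting sites as required for normal light-induced removal. Whether they carry ubiquitin is a separate biochemical question.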